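A stained bacterial biofilm can form both a ring at the waterline and a film on the floor of its well. Respiration without oxygen may thicken mainly the floor, but if the ring is heavy, dissolving all the dye together hides the gain.

Reaction-time work seems to have a similar problem. People stumble when a learned sequence changes, then quickly start adjusting, so a score covering the whole block probably makes the stumble look small. Both fields combine parts that ought to be inspected separately.

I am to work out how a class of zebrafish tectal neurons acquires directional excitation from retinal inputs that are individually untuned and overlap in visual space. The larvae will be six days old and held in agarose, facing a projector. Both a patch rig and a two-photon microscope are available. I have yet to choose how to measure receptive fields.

Many sources converge on one cell here, and any measurement after convergence will blur what distinguishes them. A somatic bar-noise map would be my dissolved well. It could reveal staggered timing, but if it came out upright I might wrongly dismiss the arrangement of excitation. I cannot split it afterwards like a block of trials, so the separation has to happen during recording.

In retinal models, inputs with the same kinetics produce nearly as much selectivity by differing in size, orientation or surround, and the summed map carries no distinctive sign. For tectum this is only a suspicion, which mapping individual inputs should test. I will make that the main experiment, imaging glutamate in small dendritic regions with bars scaled to these fields and shown at several angles. I will regress width, elongation, surround and timing against position along the preferred axis, then check whether the summed fits predict motion responses withheld from fitting.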